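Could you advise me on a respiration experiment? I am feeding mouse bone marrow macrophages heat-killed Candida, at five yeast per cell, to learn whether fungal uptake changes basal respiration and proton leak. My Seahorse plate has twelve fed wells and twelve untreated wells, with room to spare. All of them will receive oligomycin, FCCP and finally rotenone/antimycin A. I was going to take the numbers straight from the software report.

That report could show mitochondrial suppression that is exaggerated or unreal. It subtracts the final oxygen consumption rate from earlier readings as a constant background. In macrophages heavily infected with mycobacteria, FCCP followed by the inhibitors can raise that rate, even above baseline, turning basal respiration and leak negative. An oxidative burst is suspected, but the evidence is thin and may not extend to yeast, so run a pilot.

1. Divide each group into six wells given your full sequence and six given vehicle instead of FCCP, with identical timing.
2. Check that the normalized traces agree before the second injection.
3. Compare their rates after rotenone/antimycin A. If these agree too, use the ordinary calculation.
4. If the FCCP wells finish higher, average the post-inhibitor minima of the vehicle wells, separately for fed and untreated cells.
5. Subtract that group's average from the last baseline reading for basal respiration, and from the oligomycin minimum for leak.

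Make the comparison even if the report looks plausible, since positive values can also be too low.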